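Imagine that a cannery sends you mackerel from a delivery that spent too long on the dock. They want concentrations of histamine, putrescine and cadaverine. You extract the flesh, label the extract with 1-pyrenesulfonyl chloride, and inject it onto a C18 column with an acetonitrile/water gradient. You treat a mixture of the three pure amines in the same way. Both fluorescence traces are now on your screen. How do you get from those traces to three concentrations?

Most of you would look for three peaks. Be ready for five. Putrescine and cadaverine give one apiece, but histamine can give three, minutes apart, even when labelling is complete. They have the same doubly labelled mass and all show excimer fluorescence, so they are probably isomers. Imidazole tautomerism may be responsible, although it readily accounts for only two.

Expect two ahead of putrescine and one just behind cadaverine. Choose only one, and you lose signal and bias the answer whenever its share changes. Overlook the last, and you may report it as cadaverine. The evidence here is slim, so map the pattern on your own column.

First, label at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. Stay below pH 10. Excite at 350 nm and detect near 486 nm.

Second, and this matters most, inject each amine by itself and compare the entire run with a reagent blank. A real product grows with concentration and shows excimer emission. If you have a mass spectrometer, look near m/z 640 for protonated, doubly labelled histamine. A missing label takes away 264.

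Third, adjust the gradient until cadaverine and its histamine neighbour reach a resolution of at least 1.5.

Fourth, add up every confirmed histamine area, in the standards and in the fish alike.

Fifth, compare calibration slopes in spiked mackerel and pure solution. Fish can make results read severalfold low, and you cannot count on an internal standard to fix that. If the slopes differ, add known amounts before extraction, plot total area against added concentration, and divide the intercept by the slope.

Finally, check recovery with independent spikes, because even calibration in matrix may leave you short by a quarter or more.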